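A microscopist would naturally assume that a fluorescent lactate sensor reports only in living tissue. Yet fly brains fixed briefly in cold paraformaldehyde still show resting differences between genotypes, possibly because the sensor is preserved in the shape it had.

Someone sequencing bacteria from milk might likewise avoid digesting away host DNA after ethanol storage, expecting damaged bacteria to lose theirs too. For unknown reasons, enough can remain for sensitive detection. In both cases, the measurement needs only one durable feature, which can outlast the rest of the specimen.

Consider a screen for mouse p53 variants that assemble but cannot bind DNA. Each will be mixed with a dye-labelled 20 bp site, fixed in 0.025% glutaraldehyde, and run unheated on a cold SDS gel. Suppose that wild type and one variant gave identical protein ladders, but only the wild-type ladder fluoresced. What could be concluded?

Here too, the reading follows a step thought to abolish it, and such expectations often undersell what remains. SDS corresponds to the paraformaldehyde or ethanol, and the bound duplex to the sensor's state or the bacterial DNA. Anyone arguing that glutaraldehyde barely reacts with duplexes would dismiss the fluorescence, and so overlook the very variant being sought.

Mildly fixed p53 does keep a short duplex during cold SDS-PAGE, whether by a covalent bond or by trapping. Dye at the tetramer and higher bands marks assemblies carrying DNA, so the variant appears to oligomerize but bind poorly. Confirm this beside a known binding-defective mutant and protein alone, fixing all for 20 minutes. Scan, stain for protein and overlay the images. Score each band for DNA without calculating affinities, because the fraction retained is unknown.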